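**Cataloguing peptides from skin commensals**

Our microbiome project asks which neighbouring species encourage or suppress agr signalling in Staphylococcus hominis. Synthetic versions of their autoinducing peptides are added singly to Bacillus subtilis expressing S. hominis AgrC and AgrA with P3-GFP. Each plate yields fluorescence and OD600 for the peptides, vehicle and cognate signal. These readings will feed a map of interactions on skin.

Confirm each interaction in S. hominis before mapping it.

1. Compare saturating cognate peptide with vehicle, because basal AgrA activity can compress the range to roughly twofold.
2. Test every peptide both alone and against cognate peptide, because native inhibitors can activate B. subtilis reporters, sometimes reaching two-thirds of the cognate response.
3. Mark those that raise signal alone but lower it in competition as possible native inhibitors.
4. Take direction and strength from an S. hominis reporter. Evidence for reversals covers few receptors, so yours needs its own check.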